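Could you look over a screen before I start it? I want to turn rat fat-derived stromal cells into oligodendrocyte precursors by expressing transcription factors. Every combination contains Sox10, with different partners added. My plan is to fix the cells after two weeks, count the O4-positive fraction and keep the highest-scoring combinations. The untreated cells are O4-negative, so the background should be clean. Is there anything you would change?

Change both the marker and the date. Sox10 alone makes these cells proliferate and express O4 without fully converting, so incomplete combinations will score well. Converted cells only begin appearing at three to four weeks.

Fix at about four and six weeks, and stain for myelin-associated glycoprotein (MAG), which is absent initially and appears unusually early here. Set the threshold from vector-only wells. Calculate the percentage of cells that are MAG-positive, small-bodied and branched, and compare it with Sox10 alone. Avoid substituting MBP, MOG, CNPase or O1, since untreated cells already express them.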